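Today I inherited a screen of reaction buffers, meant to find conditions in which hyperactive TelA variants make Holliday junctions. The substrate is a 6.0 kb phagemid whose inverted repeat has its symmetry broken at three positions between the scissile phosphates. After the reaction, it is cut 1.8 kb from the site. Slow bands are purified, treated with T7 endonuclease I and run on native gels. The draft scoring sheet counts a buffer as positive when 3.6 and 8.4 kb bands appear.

I should also count nuclease-dependent conversion into 1.8 and 4.2 kb as positive. Those are the individual arms, whereas the sheet recognizes only like arms joined in pairs. At a perfect inverted repeat, junctions from hyperactive TelA give mainly individual arms after an ordinary short digest, as though cut through all four strands.

I am tempted to trust our three asymmetric positions, but a construct like this can give clear pairs or mostly single arms. Nobody knows whether the variant or the digest decides that. As written, the sheet could make me discard a useful buffer.

For each variant, I will first digest junctions from symmetric and asymmetric sites under identical conditions. I will record 1.8 and 4.2 kb along with 3.6, 6.0 and 8.4 kb. I also need a lane without nuclease to reveal carried-over telomere resolution products, and a digest of unreacted linear phagemid to reveal cutting at the site.

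Since the basis for all this is one lab's qualitative gels, I will not demand any fixed ratio between the bands.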